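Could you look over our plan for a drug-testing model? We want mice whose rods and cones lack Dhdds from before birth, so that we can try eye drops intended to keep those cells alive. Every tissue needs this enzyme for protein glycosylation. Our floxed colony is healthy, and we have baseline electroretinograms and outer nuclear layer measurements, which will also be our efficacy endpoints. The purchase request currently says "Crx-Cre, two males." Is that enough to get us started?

Change the request to "219-kb BAC-Crx-Cre," and have the supplier confirm it. Otherwise you might receive the 12-kb promoter line, which also deletes in pigment epithelium and outside the eye. You could then be dosing sick pups with whorled retinas, asking your drops to repair damage that began elsewhere. Poor electroretinograms would give no warning, since either driver can cause them. The BAC line should avoid that extra damage while retaining any true outer segment defect. I am extrapolating from limited evidence, so before dosing, verify that a tdTomato cross labels photoreceptors and leaves pigment epithelium unlabeled.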